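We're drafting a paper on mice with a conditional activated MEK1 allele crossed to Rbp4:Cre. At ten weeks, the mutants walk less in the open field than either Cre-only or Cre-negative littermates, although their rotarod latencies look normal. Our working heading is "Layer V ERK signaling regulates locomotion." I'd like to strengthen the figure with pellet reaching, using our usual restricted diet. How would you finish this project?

Change both the heading and the diet. Your driver also switches on MEK1 in liver, which becomes enlarged, and neither control group shares that problem. Liver disease can lower locomotion while largely sparing motor learning. That explanation is untested here, but it fits your data.

1. Compare liver weight relative to body weight in a few ten-week-olds per genotype, and assay liver recombination.
2. Write "lower spontaneous activity" and name liver pathology as a candidate cause. A Nex:Cre cross offers a useful cortical comparison, but your original heading needs something like local viral delivery of Cre-dependent MEK1.
3. Abandon the restricted diet, since even mild chronic restriction can kill these mutants. Give everyone free access to chow except for 2-4 hours before one 5-minute session each day, piloting the shortest interval first.
4. Prepare them with a week of home-cage sucrose pellets, then two days each of habituation and shaping. Require 20 shaping reaches, and analyze successes divided by attempts.
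5. Examine the animals daily. Illness means ending the fasts and getting veterinary advice.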